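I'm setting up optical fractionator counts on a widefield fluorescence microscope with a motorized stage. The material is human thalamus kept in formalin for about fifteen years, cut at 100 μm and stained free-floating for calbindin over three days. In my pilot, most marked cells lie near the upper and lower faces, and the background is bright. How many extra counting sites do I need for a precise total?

Fix the staining first, because extra sites would only make an undercount more precise. The fractionator assumes that every target cell in the disector is visible, and yours are probably unlabeled in the middle. In long-fixed brain, renewing the antibody often corrects this without retrieval or clearing.

Put new sections in phosphate-buffered saline under ultraviolet light for 18–24 hours to lower autofluorescence. Permeabilize and block, then give **three consecutive 72-hour primary incubations, mixing fresh antibody each time**. Use an ordinary 1:200–1:250 dilution and shake at 4 °C. Wash, then give two fresh two-hour secondary incubations at room temperature. At 50 μm, you would start with two primary rounds and one secondary.

The evidence is largely qualitative, especially at your thickness, so compare one, two and three rounds on neighboring sections with no-primary controls. Plot cell counts against depth and confirm with matched confocal stacks. Keep the shortest schedule that fills the central gap with normally shaped cells, or change antibodies if three rounds fail. Then repeat your pilot to set the number of sites.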